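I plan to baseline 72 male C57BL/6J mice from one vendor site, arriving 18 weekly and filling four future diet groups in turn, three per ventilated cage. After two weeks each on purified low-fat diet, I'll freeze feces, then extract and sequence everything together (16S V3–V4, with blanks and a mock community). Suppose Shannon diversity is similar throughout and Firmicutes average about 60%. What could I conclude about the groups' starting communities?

Let's draw four shipments and four diet groups. With 18 mice arriving weekly and filling groups in turn, each group is exactly one shipment. One vendor site can have several breeding rooms with different gut communities, including whole taxa present in one and absent from another. Two weeks on a shared diet will shift everyone, but it won't supply missing organisms, and ventilated cages limit exchange. Such differences are common enough, and can be large enough, to affect a later diet response. Sequencing everything together does nothing to separate shipment from group.

Would our two summaries reveal this? Shannon diversity measures richness and evenness regardless of identity, so communities with different members can score the same. Firmicutes covers so many organisms that 60% could mean mostly lactobacilli in one group and mostly Lachnospiraceae in another.

We should also ask whether all those Firmicutes live in the mice. Purified diets usually contain casein, which often carries DNA from the Lactococcus used in its manufacture. That can contribute an appreciable share of fecal reads and make groups look more alike, and neither blanks nor the mock community would expose it. Sequencing a diet pellet and recalculating without the matching sequences would show its size.

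So we could conclude only that the groups have similar within-sample diversity and that about 60% of reads are Firmicutes. We couldn't conclude that their starting communities are equivalent, and I'd expect some shipment differences at finer resolution. Let's spread each shipment's six cages across all four diets, rotating a 2, 2, 1, 1 allocation so that each diet ends up with six cages. We then compare baseline sequence variants using Bray–Curtis and presence/absence distances, with cage as the unit and shipment as a block.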